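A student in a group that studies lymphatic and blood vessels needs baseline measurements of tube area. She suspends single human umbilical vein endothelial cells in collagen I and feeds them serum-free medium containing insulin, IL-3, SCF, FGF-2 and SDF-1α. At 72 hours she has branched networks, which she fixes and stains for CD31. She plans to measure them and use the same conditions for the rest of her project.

Question 1. When would this medium be a poor choice for growing tubes?

It falls short with human dermal lymphatic endothelial cells in serum-free gels. They mostly form cords that appear to disassemble. For those cells, forskolin, IBMX, SB239063 and tubacin are included from the first feed to obtain open networks.

Question 2. Does that concern apply to her cultures?

It does not. Umbilical vein cells are blood endothelial cells, and these five factors support their assembly into tubes. She has no reason to add the drugs. Doing so would alter signaling unnecessarily and could hide responses she later wants to study, such as regression caused by IL-1β.

Question 3. How should she proceed?

She should carry on as planned. She can confirm lumens in confocal cross-sections, as in any tube assay, then photograph predetermined positions and measure tube area by the same rules in every gel. Averaging the fields within each gel and repeating with independent cultures will give her a sound baseline in her existing medium.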